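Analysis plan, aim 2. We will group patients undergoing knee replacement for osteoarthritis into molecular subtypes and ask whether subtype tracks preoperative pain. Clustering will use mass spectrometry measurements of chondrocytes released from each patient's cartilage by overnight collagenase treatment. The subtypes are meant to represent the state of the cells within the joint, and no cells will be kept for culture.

The customary first step would be to cluster proteomes from freshly isolated live cells. However, those cells change expression during digestion, ending with around a hundredfold more HMOX1 than cells fixed in advance, so clusters could partly reflect isolation.

We will instead treat cartilage with 0.1% paraformaldehyde for 2 hours at 4°C, wash it in PBS, and then digest it. This still releases cells and provides some 7,000 proteins for clustering. Because these profiles approximate native levels, we will test a subtype against pain only after confirming its defining proteins in undigested cartilage.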